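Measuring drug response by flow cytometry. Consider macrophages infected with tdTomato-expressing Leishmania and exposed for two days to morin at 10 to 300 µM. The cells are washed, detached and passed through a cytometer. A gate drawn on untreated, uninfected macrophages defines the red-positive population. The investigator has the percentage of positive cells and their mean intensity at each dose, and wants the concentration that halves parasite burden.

A cytometer records light from everything a cell carries. Flavonol aglycones, including morin, can produce red background in macrophages from tens of micromolar upward, probably through retained compound. Washing and blank subtraction may not remove it, so a cured cell could still fall inside the positive gate.

Potency should therefore be measured in parallel slide cultures. These are fixed and stained with Diff-Quik, and amastigotes are counted under oil immersion in 200–500 macrophages each. The infection index is the percentage infected multiplied by the mean amastigotes per infected cell. Inhibition equals 100 × (1 − treated index/vehicle index), and nonlinear regression gives the IC50. A host toxicity test of equal duration supplies the selectivity ratio, CC50/IC50.

The interference is only thinly documented, and its onset will depend on the cells and optics. Each dose therefore needs a treated, washed, uninfected sample. Cytometry is usable only where that sample stays within vehicle variation and infected samples do not brighten with dose. Those doses support a supplementary IC50 only if they bracket 50% inhibition.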